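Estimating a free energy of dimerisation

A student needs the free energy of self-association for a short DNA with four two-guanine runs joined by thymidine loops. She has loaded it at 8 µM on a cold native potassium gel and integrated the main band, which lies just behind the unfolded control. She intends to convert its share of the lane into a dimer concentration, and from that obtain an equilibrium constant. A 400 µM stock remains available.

Bands arise from sieving by shape as well as size, so loop topology can place a two-tetrad monomer behind unfolded DNA, alongside dimers. The band may therefore represent [M] + 2[D], and calling it all dimer inflates K.

Use imino NMR instead. Since [D]/[M] = K[M], monomer peaks gain relatively on tenfold dilution. Several should exceed 12.0 ppm, and all should vanish immediately in D2O. Check for multimers at 8 µM through melting hysteresis. If a dimer is established, convert equilibrated, per-proton integrals into molar concentrations. Then K = [D]/[M]² and ΔG° = −RT ln(K × 1 M).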